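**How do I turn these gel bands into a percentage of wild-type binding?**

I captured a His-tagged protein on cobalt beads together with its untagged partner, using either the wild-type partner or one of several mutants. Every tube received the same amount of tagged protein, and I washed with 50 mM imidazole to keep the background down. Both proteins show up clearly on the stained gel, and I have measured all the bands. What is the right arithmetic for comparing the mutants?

**Best answer**

Each lane shows what survived the washes, and imidazole can remove your tagged protein (the bait) as well as contaminants. Sometimes a bound partner (the prey) helps the bait stay on. A good binder then strengthens both bands, and dividing one by the other cancels part of the difference you want. If wild type retains twice as much bait, a mutant's relative score doubles.

Run bait alone and each prey alone beside your mixtures, ideally at several prey doses. Hold bait input, beads, washes and loading constant, and convert bands to pmol with standards of each protein on the same gel. Then calculate:

Bound prey = prey recovered with bait − prey recovered without bait

Percent of wild type = 100 × bound mutant / bound wild type, at the same dose

Plot recovered bait separately. Nobody knows how common this effect is, so check your own replicates, and divide by recovered bait only if it matches the bait-only lane within scatter. Your percentages are semiquantitative, so confirm important defects with another capture method.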